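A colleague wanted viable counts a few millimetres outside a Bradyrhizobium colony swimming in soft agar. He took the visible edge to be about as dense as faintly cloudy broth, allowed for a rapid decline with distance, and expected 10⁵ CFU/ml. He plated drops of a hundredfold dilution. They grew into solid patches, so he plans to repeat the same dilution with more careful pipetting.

The repeat will probably overgrow too. Clear agar 4 mm outside such a colony can hold about 10⁷ CFU/ml, 100 times his estimate, and gaps between colonies can hold 10⁸. Hazy agar conceals cells, and some appear to swim ahead of visible growth, so his extrapolation is unreliable. He should plate 20 µl drops at total dilutions from 10⁻² to 10⁻⁶, expecting roughly 20 colonies at 10⁻⁴. These guides rest on one strain, so he should check his own, and look for fluorescently tagged cells in that agar before blaming his pipetting.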